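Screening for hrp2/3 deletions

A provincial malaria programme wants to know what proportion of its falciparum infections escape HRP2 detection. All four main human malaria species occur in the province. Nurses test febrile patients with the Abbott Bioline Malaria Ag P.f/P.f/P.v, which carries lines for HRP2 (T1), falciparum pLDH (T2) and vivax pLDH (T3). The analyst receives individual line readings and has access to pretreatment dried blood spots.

Classify every valid test showing only T2 as "malaria positive, species unresolved", and investigate deletions only after PCR confirms falciparum. Even "presumed falciparum" claims too much. Despite its name, T2 appears to react with most P. malariae and P. ovale infections, which leave T1 and T3 blank. They therefore look exactly like HRP2-negative falciparum. Where deletions are rare, counting them can exaggerate the apparent frequency severalfold.

Keep unresolved cases in overall malaria positivity, but out of both the numerator and the denominator of the deletion estimate. Test their blood spots by PCR for all four species, restore confirmed falciparum to the totals, and genotype those samples for hrp2 and hrp3. A dark band is no shortcut, because intensity does not identify species.

Treatment should proceed at once under national guidelines and cover possible falciparum. Patients later found to have ovale need assessment for relapse prevention.

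Findings differ between laboratories, and the ovale evidence is particularly thin. Check locally by calculating T2 specificity against PCR separately for malariae, ovale and vivax.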